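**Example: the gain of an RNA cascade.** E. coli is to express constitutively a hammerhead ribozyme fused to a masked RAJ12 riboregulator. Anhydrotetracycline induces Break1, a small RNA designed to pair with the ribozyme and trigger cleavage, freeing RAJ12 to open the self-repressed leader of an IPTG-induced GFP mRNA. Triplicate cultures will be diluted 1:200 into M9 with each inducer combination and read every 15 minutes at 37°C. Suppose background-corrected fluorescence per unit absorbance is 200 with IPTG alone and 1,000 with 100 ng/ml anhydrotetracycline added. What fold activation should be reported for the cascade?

The relevant comparison holds reporter transcription constant with IPTG and changes only the induction of Break1. Since both readings are already corrected for background and cell density, their ratio measures the response, provided the added signal comes through the cascade.

One possible bypass is that Break1 opens the GFP leader directly. To account for much of the 800-unit increase, it would need to nucleate on the leader and displace a stable hairpin with an efficiency approaching that of RAJ12. That takes substantial, correctly placed complementarity. Break1 was designed to pair with the ribozyme, and nothing given suggests such a match to the leader, so a large bypass is unlikely. A sequence comparison and a cleavage-dead ribozyme would test the mechanism, but the ratio can be calculated without them.

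Anhydrotetracycline might also contribute fluorescence or slow growth, allowing stable GFP to accumulate. At 100 ng/ml, however, it is a routine inducing dose with little effect on E. coli growth and little fluorescence in the GFP channel. Neither effect plausibly approaches fivefold when cultures are compared at similar density. Leaky Break1 expression or spontaneous cleavage may contribute to the 200 units, but that is part of the circuit's real off state and belongs in the denominator.

The activation to report is therefore 1,000/200, or fivefold, for 100 ng/ml anhydrotetracycline in the presence of IPTG, with the time or absorbance window stated. This is the overall response of the cascade under those conditions.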